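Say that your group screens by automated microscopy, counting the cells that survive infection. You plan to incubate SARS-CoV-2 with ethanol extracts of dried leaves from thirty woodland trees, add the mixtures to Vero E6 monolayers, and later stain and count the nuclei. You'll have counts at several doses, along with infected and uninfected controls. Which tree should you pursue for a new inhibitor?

You'll be tempted to say the one that leaves the most cells. But a microscope counts a cell saved by a known pigment just as it counts one saved by a new drug. These extracts commonly contain pheophorbide A, from chlorophyll, and a few parts per thousand can account for all their protection.

Different labs get different answers with it, so get your own. Measure it by HPLC at 650 nanometers and put matching amounts of pure compound through your assay. It's a photosensitizer, so give it the same light as your extracts, and run a fully shielded plate as well. If normal handling shows no activity, rank by protection. If shielding cuts the activity, standardize your lighting.

Now suppose it's active. Build its curve over three independent runs, scaling counts so that infected controls are zero and uninfected controls are one hundred. Multiply each extract dose by its pigment fraction and read off the prediction, diluting if you're near the ceiling. Then pursue the trees that score above eighty at non-toxic doses and significantly outperform that prediction, run after run.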